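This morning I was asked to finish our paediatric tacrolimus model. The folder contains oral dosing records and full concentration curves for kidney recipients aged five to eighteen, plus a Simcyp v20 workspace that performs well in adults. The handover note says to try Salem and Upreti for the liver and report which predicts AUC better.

Two default runs won't answer that. Salem loads an intestine whose CYP3A4 matures, and Upreti loads one without ontogeny. Should Upreti come out about twofold high, insufficient gut metabolism could be responsible. So I'll type in the intestinal parameters myself, testing maturing, flat and Upreti-shaped curves under each liver, with CYP3A5 untouched. I want predicted/observed ratios near one at every age. Giving both organs Upreti might achieve that, though the evidence is slight and other groups' experience differs. I'll let our own AUCs and troughs decide.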